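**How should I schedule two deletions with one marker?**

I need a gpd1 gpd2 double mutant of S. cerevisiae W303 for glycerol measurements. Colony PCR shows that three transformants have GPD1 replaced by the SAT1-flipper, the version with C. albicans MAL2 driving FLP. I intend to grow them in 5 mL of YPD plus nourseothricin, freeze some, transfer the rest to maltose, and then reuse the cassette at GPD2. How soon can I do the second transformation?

**Best answer**

Allow roughly two weeks, and do that first expansion on plates. Yeast carrying this flipper grows badly in nourseothricin broth, so your schedule could stall with perfectly good clones. Plain broth lets marker-free cells build up, since glucose does not fully silence this promoter in S. cerevisiae.

Streak on YPD agar with 10 or 75 µg/mL nourseothricin, using a dose that blocks the parent but lets your clones grow well. Give them two to three days at 28–30 °C, then patch single colonies on the same medium for another day or two. Scrape the patches into 15% glycerol for freezing and into water for DNA. Check both junctions, and use flanking primers to detect early excision.

Next, inoculate drug-free YP-maltose from a verified patch, grow overnight at 28 °C, and plate on YP-maltose for three days. Find sensitive colonies by streaking on YPD with and without 10 µg/mL nourseothricin. Once PCR confirms excision, you can transform again. Your GPD2 transformants will carry the cassette, so they will need the same handling on agar.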